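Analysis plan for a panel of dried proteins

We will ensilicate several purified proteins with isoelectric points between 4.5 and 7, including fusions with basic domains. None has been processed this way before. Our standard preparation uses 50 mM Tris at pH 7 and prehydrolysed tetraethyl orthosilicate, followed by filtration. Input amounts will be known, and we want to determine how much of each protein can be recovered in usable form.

The primary outcome will be capture, calculated as one minus the fraction of input protein found in the supernatant and wash. Precipitate will not count as evidence, because additives such as magnesium can increase it while most protein escapes.

Acidic proteins and their fusions can yield virtually no filterable powder in Tris. Each candidate will therefore also be screened in 50 mM glycine at pH 7.4, which gives nearly complete capture of some such proteins.

Duplicate 1 mL reactions at 1 mg/mL and protein-free blanks will receive precursor at 1:50, and their pH will be recorded. After one hour, we will centrifuge at 14,500 × g, wash with 200 µL of water, and read both liquids against buffer-matched standards.

Scale-up will require matching the reaction pH and confirming retention on a 0.7 µm filter. Filtrate losses and the recovery, integrity and activity of released protein will be reported separately.

Proteins that Tris captures and that are released intact will stay in Tris. The others will move to glycine, and any that fail in both will be tried with 20 mM calcium chloride in Tris or a pH series.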